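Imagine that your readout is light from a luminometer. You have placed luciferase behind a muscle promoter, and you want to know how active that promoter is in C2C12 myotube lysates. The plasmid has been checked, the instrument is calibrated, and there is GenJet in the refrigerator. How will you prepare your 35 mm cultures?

Leave the cells on the plastic. The maker's suspension procedure compromises fusion and expression, so a good promoter could look weak. At around 95% confluence, replace the myoblasts' medium with 200 microliters of serum-free DMEM. Add another 200 in which two micrograms of DNA and eight microliters of GenJet have sat for fifteen minutes. After twenty minutes in the incubator, add two milliliters of growth medium. Three and a half hours later, rinse and begin differentiation. We are borrowing from limited myosin work here, so look for myotubes before you lyse anything.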